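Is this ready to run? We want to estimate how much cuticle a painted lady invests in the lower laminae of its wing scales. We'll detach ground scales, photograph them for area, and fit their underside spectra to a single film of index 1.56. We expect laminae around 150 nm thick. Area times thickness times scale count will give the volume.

Not quite. One of your three factors is inferred through an ideal model and never compared with a direct measurement. A convincing fit shows that a model reproduces the curve, but its fitted parameter can still be biased, and anything multiplied by that parameter inherits the bias. Here the parameter is thickness, and you could overstate the cuticle volume by about 15%, however many scales you average.

That figure comes from experience with nymphalid laminae. Their reflectance peaks and troughs can sit 40–80 nm further red than sectioned thickness predicts, which a fit reads as an extra 20–25 nm of material. The reason is unknown, though it isn't stage tilt or metal coating. Not every lab finds the same thing, so measure it before subtracting anything.

Add a small set of scales covering several thicknesses, taking a spectrum and then an edge-on section from each. Keep cover and ground scales separate. Estimate the difference between fitted and sectioned thickness, confirm it on specimens you held back, and correct the thicknesses before you multiply.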